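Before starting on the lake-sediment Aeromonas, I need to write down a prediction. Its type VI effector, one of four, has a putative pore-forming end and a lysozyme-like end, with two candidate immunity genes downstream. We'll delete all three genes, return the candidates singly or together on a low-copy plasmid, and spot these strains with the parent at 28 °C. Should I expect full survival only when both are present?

That prediction assumes that losing a safeguard makes a cell vulnerable to the thing it guards against. But a safeguard only looks necessary in a background where the damage can occur. Elsewhere it looks dispensable, however well it works.

All my prey share the producer's background, and Aeromonas can withstand a delivered cell-wall domain of its own with no immunity gene for it. The mechanism is unknown, as is how often this happens. So one gene might give complete protection even if both ends work. I'd be tempted to write off the lysozyme-like end and the remaining gene, and nothing in the data would contradict me.

I can predict a need for both genes only in prey sensitive to both ends. I'll therefore build the same panel in E. coli, after checking each domain's toxicity there in the appropriate compartment. The parent won't do as attacker, because its other effectors would kill E. coli anyway. I'll delete all four, confirm that Hcp secretion persists and killing falls to the secretion-deficient level, and restore the full effector or each secreted truncation. Starting at four attackers per prey for four hours, I'll look for a truncation that kills only E. coli, and for the gene that stops it.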